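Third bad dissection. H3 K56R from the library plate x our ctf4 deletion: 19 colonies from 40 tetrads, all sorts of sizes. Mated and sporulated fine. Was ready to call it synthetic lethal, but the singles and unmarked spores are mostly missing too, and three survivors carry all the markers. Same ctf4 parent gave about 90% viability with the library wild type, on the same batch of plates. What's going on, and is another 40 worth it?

Skip the next 40. Death across all genotypes points to your K56R parent rather than synthetic lethality.

1. Most likely it has diploidized, as histone library stocks can. It would still mate, but the resulting triploid gives mostly dead spores and variably sized aneuploids. Your three survivors could carry every marker alongside wild-type alleles, so they prove nothing.

2. Less likely, it carries rearrangements, although one translocation wouldn't reduce viability to 12%.

Run DNA flow cytometry on that parent beside known haploids and diploids. Failing that, cross it to wild type and dissect ten tetrads, expecting similarly poor viability.

You can screen several colonies from the stock for a haploid, sequence K56R and recross, but I'd rebuild, since it could also carry secondary mutations. Integrate the marked K56R cassette into a fresh haploid, confirm by flanking PCR and sequencing, and check ploidy before crossing in ctf4 and the other histone locus deletion. Alternatively, transform it into a diploid heterozygous for both deletions, then dissect that. Call it synthetic lethal only if the doubles are missing while the other classes survive.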